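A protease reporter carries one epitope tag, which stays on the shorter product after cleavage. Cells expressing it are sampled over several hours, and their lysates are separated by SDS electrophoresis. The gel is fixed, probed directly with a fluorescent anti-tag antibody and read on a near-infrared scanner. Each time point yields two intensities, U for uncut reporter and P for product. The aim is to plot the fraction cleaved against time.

Each intensity equals a molar amount multiplied by a signal per mole, so U = r_u × n_u and P = r_p × n_p. The cleaved fraction of these two forms is therefore

f = n_p/(n_p + n_u) = P/(P + kU), where k = r_p/r_u.

The familiar P/(P + U) assumes k = 1. An identical tag cannot ensure this, since antibodies can detect denatured forms unequally. Scanner linearity does not determine k, and loading normalization cancels out.

One lane cannot supply both f and k, so measure amounts independently of the antibody. Partly digest purified reporter, verify the bands by mass spectrometry, and run equal loads for immunodetection and Coomassie staining, within both linear ranges. Stain intensity C roughly follows mass, making moles proportional to C/M for sequence mass M. With reference antibody signals W,

k ≈ (W_p × M_p/C_p)/(W_u × M_u/C_u).

Evidence for unequal responses is limited and comes from membrane blots, so no typical k exists. Validate yours on another stained digest and in spiked, denatured lysate. As k approaches zero, even abundant product disappears, and another antibody is needed.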